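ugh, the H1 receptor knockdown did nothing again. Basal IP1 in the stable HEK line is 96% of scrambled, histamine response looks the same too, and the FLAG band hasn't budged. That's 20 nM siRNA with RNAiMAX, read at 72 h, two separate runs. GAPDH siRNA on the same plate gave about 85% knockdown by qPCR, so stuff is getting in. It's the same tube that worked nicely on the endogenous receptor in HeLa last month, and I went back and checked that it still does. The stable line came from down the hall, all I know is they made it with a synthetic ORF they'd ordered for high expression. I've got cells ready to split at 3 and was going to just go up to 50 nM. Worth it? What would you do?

I wouldn't bother with 50 nM. A synthetic ORF ordered for high expression is almost certainly codon-optimised, so your siRNA probably no longer matches it. If the siRNA targets a UTR, the site is probably missing altogether. Either would explain why it works in HeLa but does nothing here despite good delivery.

Before 3, ask down the hall for the actual insert sequence and align your target site against it. If they can't find it, send the plasmid for sequencing.

- If the site is mismatched or absent, order two or three siRNAs against their ORF, or against a transcribed vector UTR. Use 10 to 20 nM and read at 48 to 72 h.
- If it matches perfectly, strong expression or slow protein turnover becomes the best bet. Run qPCR with primers that match the construct, since your HeLa primers may miss it too. If the mRNA is down, extend to 96 h with a second transfection. If it isn't, try another siRNA.

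Today I'd just passage the cells and set some aside for mepyramine. It's an H1 inverse agonist, so 1 µM added before the lithium should show whether basal IP1 depends on the receptor. Run parental HEK cells alongside, with histamine as a check on the block. If basal doesn't drop and is no higher than parental, even a good knockdown is unlikely to move it.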